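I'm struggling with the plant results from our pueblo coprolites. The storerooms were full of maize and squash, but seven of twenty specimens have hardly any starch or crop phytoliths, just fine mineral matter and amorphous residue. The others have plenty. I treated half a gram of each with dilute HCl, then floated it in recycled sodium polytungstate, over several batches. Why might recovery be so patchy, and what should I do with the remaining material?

My best bet is that the recycled polytungstate was too light in some batches, so the microfossils sank and stayed in the pellet. Check whether the seven failures cluster by batch, and examine any saved pellets. Phytoliths or starch there would confirm a flotation loss.

Filter the liquid and weigh a known volume, aiming for 2.3 to 2.4 g/ml for phytoliths and about 1.8 for starch. Drain pellets well, since leftover water dilutes it, and rinse thoroughly after HCl, because dissolved calcium precipitates polytungstate and could explain your fine mineral matter.

If the density is right, suspect poor dispersion, with clay and organic matter trapping particles. Acid can also damage starch, especially with heat or long exposure.

Hold back most of what remains. Try 0.1 to 0.2 g from two poor specimens and one good one, rehydrated in 0.5% trisodium phosphate for two to three days. Disperse, rinse and check a smear, then float starch first in fresh liquid, without acid and below 40 °C. Decalcify, oxidise and rinse the remainder before floating phytoliths.

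If smears, floats and pellets are all poor while the good specimen works, the difference is probably real. Cooking and digestion destroy starch, and maize kernels and squash flesh yield few diagnostic phytoliths, so turn to pollen and sieved plant fragments. If dogs lived there, check host DNA in about 0.25 g of untreated interior before reading any specimen as human diet, since their droppings may pass for human by appearance and even by lipids.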